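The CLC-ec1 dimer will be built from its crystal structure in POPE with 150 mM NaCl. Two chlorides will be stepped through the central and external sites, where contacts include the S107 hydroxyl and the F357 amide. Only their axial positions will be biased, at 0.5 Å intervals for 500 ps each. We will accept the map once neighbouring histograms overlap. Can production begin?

Comments: The acceptance test examines only the coordinates being pushed. Umbrella sampling also assumes that everything coupled to them relaxes within a window. A part that changes state only now and then breaks that assumption without leaving a gap in the histograms.

Your contact list includes such a part. F357 offers only its backbone to chloride, but that backbone responds to the rotation of the side chain. With χ1 free for 500 ps, double occupancy can appear several kcal/mol uphill with no minimum, although the crystallographic rotamer supports a stable state. The crystal start gives no protection, because the preferred rotamer shifts as ions move. You could accept a map that wrongly denies the two-ion state.

This outward-facing side chain needs to be controlled explicitly, so amend the protocol before production.

1. Record torsions for every lining residue, including backbone-only contributors, and flag rare flips.
2. Run the whole grid twice, with F357 χ1 held near −160° and near −70°, using the weakest restraint that prevents flipping.
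3. Apply WHAM separately, and label each map with its rotamer.
4. Scan χ1 at fixed empty, central-only, external-only and double occupancy, every 10° at 20 kcal/mol/rad², from both starting rotamers.
5. Confirm that an occupancy stabilised by a rotamer favours that rotamer in return.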